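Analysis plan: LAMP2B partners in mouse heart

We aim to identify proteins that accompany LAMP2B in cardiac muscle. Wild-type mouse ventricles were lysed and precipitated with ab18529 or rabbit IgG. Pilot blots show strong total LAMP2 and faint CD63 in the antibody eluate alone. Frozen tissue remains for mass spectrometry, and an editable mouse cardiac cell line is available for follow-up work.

An eluate contains the partners of everything the antibody captures. LAMP2 isoforms have related tails, and ab18529 can recover substantial LAMP2A, bringing along its associates CD63 and Alix. Such passengers would be reproducible and absent from IgG, while a total LAMP2 blot would hide their source. The evidence is qualitative and from a single human line, so we must check our lot in mouse material.

1. We will lyse tissue in 0.5% NP-40, divide it equally among ab18529, anti-LAMP2A ab18528, a mouse-reactive pan-LAMP2 antibody and matched IgG, and wash in 0.15% NP-40.
2. Before any mass spectrometry, we will probe all eluates with both isoform antibodies and for CD63 and Alix. Finding LAMP2A in the ab18529 eluate will classify it as mixed.
3. For each isoform pulldown, we will divide CD63 signal by LAMP2A signal, using unsaturated bands on shared blots. Similar ratios will suggest that LAMP2A accounts for CD63, although tail antibodies may distort this by displacing partners.
4. Mixed capture will trigger the decisive experiment. We will target exon 9A in the cardiac line, verify that LAMP2A is gone while LAMP2B and CD63 remain, and repeat the precipitation beside unedited cells.
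5. We will accept partners that persist without LAMP2A and vanish without LAMP2B. Loss upon LAMP2A deletion will indicate LAMP2A dependence. Recovery of LAMP2A from LAMP2B-null cells will also confirm cross-reaction, as opposed to association between isoforms alone.

Steps 3 to 5 are reasoned but unvalidated. Because our hearts are all wild type, tissue proteomics will include a parallel anti-LAMP2A pulldown. Hits favoring ab18529 will be candidates, and shared hits will stay unassigned. Luminal peptides will not be used to identify the isoform. If capture is mixed, we will describe tissue hits as co-precipitating with an anti-LAMP2B antibody that also recovers LAMP2A.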